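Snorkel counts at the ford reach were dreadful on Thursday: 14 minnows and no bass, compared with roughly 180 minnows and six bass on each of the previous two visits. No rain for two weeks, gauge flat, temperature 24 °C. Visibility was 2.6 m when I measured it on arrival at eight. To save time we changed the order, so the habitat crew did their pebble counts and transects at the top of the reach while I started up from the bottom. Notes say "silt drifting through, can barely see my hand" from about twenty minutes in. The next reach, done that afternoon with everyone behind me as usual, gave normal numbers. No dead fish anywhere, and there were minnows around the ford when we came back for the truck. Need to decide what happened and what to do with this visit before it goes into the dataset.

The habitat crew almost certainly stirred up silt that drifted down over you, so the fish were there but you couldn't see them. The timing fits, the flat gauge and dry weather rule out runoff, and counts were normal that afternoon with everyone behind you. Their wading may also have pushed fish into cover. With no carcasses and minnows at the ford later, there is no reason to suspect a kill.

Keep the record, but flag it as invalid because of a protocol deviation and leave it out of the analysis. In a detection history or count matrix, enter the visit as NA for all species, so the bass don't become a zero. Add a note such as "Habitat crew working upstream during count; visibility 2.6 m on arrival, near zero from about 20 minutes." Don't try to rescue it with a visibility covariate, because the 2.6 m reading doesn't describe the water you surveyed. The habitat data and the afternoon reach can stay.

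Repeat the snorkel as soon as you can within the same survey window, at about the same time of morning and with nobody upstream, and log it as a replacement with its own date. Counts near the earlier ones will settle the matter. Only if they are still low in clear water would I look for a real change at the reach. If you can't get back, the two good visits stand, and occupancy and repeated count models can handle a missing one.

From now on, keep the habitat crew behind the snorkeller or out of the water until the count ends. To save time, they can start on a reach you have already finished, provided it is downstream. Measure visibility at the end as well as the start, and stop whenever it falls below your protocol's minimum. Check whether any other visits used Thursday's order, and apply the same exclusion rule whatever their counts were.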